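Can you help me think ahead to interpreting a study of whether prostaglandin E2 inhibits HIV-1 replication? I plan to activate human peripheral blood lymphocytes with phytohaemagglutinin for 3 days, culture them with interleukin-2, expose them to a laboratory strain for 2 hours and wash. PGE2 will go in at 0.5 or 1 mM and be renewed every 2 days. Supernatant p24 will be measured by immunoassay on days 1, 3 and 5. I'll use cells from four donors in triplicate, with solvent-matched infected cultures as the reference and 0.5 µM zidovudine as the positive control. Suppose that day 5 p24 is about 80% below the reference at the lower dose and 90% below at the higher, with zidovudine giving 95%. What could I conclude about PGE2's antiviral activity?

Supernatant p24 depends both on how much virus each infected cell makes and on how many living, activated cells are available. The first question is therefore what these doses do to lymphocytes. PGE2 acts on its receptors at nanomolar concentrations, and roughly 0.01–10 µM already suppresses T-cell proliferation and interleukin-2 responses through cyclic AMP. The planned 0.5–1 mM, about 175–350 µg/mL, is at least fifty times the top of that range. At such levels, renewed over five days, growth arrest is expected and substantial cell death is likely. PGE2 also dehydrates in culture medium to reactive PGA2, and even 1% conversion would give 5–10 µM, enough to affect growth.

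This effect could easily be large enough to explain the result. Reference cultures may double two or three times in five days, so arrest alone could leave roughly four to eight times fewer cells. That is comparable to the five- to tenfold fall in p24, before allowing for death or poorer replication in less activated cells.

The controls cannot separate these explanations. Solvent matching accounts only for the vehicle, and zidovudine shows only that the assay detects inhibition. Toxicity would also be dose-dependent and consistent across donors.

The supportable conclusion is that millimolar PGE2 lowers p24 output, most likely largely by arresting or killing the host cells. Specific antiviral activity would not be established. First check that the units were not meant to be micromolar. Then titrate from about 1 nM to 10 µM, extending higher to define toxicity, and measure absolute viable counts, apoptosis and proliferation in infected and uninfected cultures on the same dosing schedule. Intracellular p24 in live cells would help as well. An antiviral claim requires p24 to fall at concentrations well below those that reduce cell survival or growth.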